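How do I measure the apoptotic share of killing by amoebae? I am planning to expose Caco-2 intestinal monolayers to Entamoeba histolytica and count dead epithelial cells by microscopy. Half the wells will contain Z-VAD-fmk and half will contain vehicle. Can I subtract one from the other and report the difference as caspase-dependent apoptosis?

Such a difference arises whenever the drug blocks something that contributes to killing, and both organisms are bathed in it. Z-VAD-fmk can inhibit a microbial enzyme: it lowers the activity of purified staphopain A from Staphylococcus aureus. That doesn't establish an amoebic target, but it is reason to allow for one, even with unchanged amoeba numbers.

To test whether caspases are required, try exposing normal and caspase-deficient Caco-2 cells without the drug, and see whether fewer deficient cells die. Staining for active caspases cannot answer that. For your planned subtraction, label the axis "Z-VAD-fmk-sensitive death".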